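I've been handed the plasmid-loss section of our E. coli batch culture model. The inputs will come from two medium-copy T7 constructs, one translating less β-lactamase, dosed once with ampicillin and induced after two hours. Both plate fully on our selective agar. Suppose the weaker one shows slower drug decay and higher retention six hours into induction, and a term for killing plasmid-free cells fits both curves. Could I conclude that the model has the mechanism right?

I can put aside biased colony counts, since neither construct loses carriers on the selective plates.

What bothers me is that the constructs differ in two respects and my model allows for one. A fitted term will absorb the effect of anything omitted that varies along with it, so a good fit says little about which process is at work.

The term I've included is killing by leftover ampicillin. The one I've omitted is the expense of making β-lactamase. I'm tempted to call that negligible next to T7 expression, but I have no grounds to. In this system the weak marker's retention gain is essentially undiminished without ampicillin, which makes burden the more probable cause, if still an inferred one. My killing term would be inflated, and the model would wrongly predict that the advantage vanishes in drug-free medium.

So I couldn't conclude that, and I won't assign the gain to longer selection without antibiotic-free data. I'll request both constructs with and without ampicillin, each induced and uninduced, sampled from induction onwards at intervals of a few hours. I'll also ask for the measured time above the host's minimum inhibitory concentration, and confine killing to that window instead of deriving it from a half-life. Then I'll compare weak-minus-original retention in the two media. Only the part of the gain that disappears without drug can go to selection. Whatever remains gets its own term, labelled as independent of selection and probably due to burden.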